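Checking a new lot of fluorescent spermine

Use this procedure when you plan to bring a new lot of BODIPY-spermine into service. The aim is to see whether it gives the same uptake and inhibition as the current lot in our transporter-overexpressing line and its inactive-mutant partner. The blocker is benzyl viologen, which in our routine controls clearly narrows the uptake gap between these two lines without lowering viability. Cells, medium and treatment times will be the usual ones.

1. Confirm that the blocker suits the cells. Benzyl viologen cannot be taken on trust in an overexpresser. In MCF10A cells overexpressing human ATP13A4, it fails to lower uptake detectably despite a rise of tenfold or more, and MGBG is needed. For the pair of lines covered here, our own controls already show effective, harmless inhibition, so that concern does not apply. Substituting MGBG would add inhibition of polyamine synthesis for no benefit.

2. Seed both lines at the usual density. Allow replicate wells for each probe lot with vehicle and with blocker, plus unlabeled wells for background. Running the lots side by side keeps daily variation out of the comparison.

3. Pretreat with benzyl viologen or vehicle at our routine setting of 1 mM for 90 minutes. Our controls support that dose and timing, so do not alter them for a lot check.

4. Add the old or new probe at 1 µM for 2 hours. Keep the interval equal across wells, since the signal depends on how long cells have to accumulate label.

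5. Wash and read all samples at the same instrument settings. Record viability as usual, so that an unhealthy culture is not mistaken for a poor lot.

6. For each lot, subtract mutant fluorescence from wild-type fluorescence in the vehicle wells. This gap is the uptake attributable to the active transporter.

7. Repeat the subtraction for the treated wells and calculate inhibition as 1 − (treated gap / vehicle gap). The ratio lets you compare inhibition even if the lots differ a little in brightness.

8. Accept the new lot if its gap and inhibition agree with the old lot within normal replicate variation, and continue using benzyl viologen as the blocking control.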